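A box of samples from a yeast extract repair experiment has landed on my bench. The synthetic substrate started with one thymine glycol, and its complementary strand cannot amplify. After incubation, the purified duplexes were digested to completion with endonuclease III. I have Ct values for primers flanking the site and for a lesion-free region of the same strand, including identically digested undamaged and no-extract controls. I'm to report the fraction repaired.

Can I trust flanking primers for this? They cause trouble when thymine glycol remains in a continuous template, because polymerase sometimes reads through it and unrepaired molecules get counted as repaired. That is when I'd want a primer ending one nucleotide beyond the lesion, together with non-proofreading Taq.

These samples were fully digested with endonuclease III, which removes thymine glycol and cuts the strand there. Unrepaired strands are therefore broken between the primer sites, and there is no lesion left to read through. Repaired strands remain whole. The flanking pair already distinguishes them, so I can use the data as they stand.

After the routine efficiency check, I'll subtract reference Ct from test Ct for every sample, then subtract the undamaged control's value to get ΔΔCt. The intact fraction is f = 2^(−ΔΔCt). The damaged substrate that never saw extract gives me the baseline b, and I'll report (f − b)/(1 − b) with replicate variation, labeled as repair of the synthetic substrate in extract.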